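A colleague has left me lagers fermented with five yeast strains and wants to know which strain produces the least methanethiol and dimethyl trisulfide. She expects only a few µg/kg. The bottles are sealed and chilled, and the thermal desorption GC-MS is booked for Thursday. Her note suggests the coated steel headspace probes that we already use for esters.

Those probes could scramble her ranking, because steel-cored samplers, carbon-coated ones included, can miss methanethiol and may boost trisulfide. Instead I will hang an SPME thin film and one glass-jacketed PDMS stir bar over unstirred beer in a sealed vial, allow about 150 minutes at 40 °C, and desorb them jointly. This approach comes from fruit, and other labs have had uneven results. Before comparing strains, I will calibrate in lager and spike the thiol by itself, at 10 µg/kg and her expected level, checking that it appears without raising the polysulfides.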